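To anchor a small antibody fragment to a lipid vesicle, you first free one sulfur atom with a reducing agent. Reduce too hard and you probably expose others, so the protein picks up several anchors and you get less of what you wanted.

Or take protein filaments, pushed along curved paths by motors on glass. At moderate density they gather into rotating rings. Pack in more and rings become scarcer, probably because crowding favours straight streams. Both processes have an optimum that enthusiasm can overshoot.

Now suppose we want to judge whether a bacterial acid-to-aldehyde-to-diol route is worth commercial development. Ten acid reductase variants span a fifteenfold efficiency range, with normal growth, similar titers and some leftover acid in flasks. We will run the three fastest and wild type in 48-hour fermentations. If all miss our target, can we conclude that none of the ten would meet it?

We would have tried only the equivalents of harsh reduction and crowded glass. Here, excess drive probably means aldehyde piling up and injuring cells, which low-flux flasks can disguise. We might underestimate the route and abandon it needlessly.

Even with acid left over, a sluggish enzyme that merely holds its own in flasks can lead in the fermenter. The evidence is slim, but enough to earn it a vessel. So use the kinetic constants to spread your runs: the top flask producer, the slowest that keeps its titer, and one in the biggest gap. Compare their diol, acid and biomass with wild type before judging the route.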